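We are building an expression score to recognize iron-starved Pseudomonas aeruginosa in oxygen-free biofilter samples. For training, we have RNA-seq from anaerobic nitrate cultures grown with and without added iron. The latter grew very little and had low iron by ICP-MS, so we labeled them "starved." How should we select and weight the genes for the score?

Rebuild the starved training set by adding calprotectin, an Fe(II)-binding protein, to iron-replete medium. On nitrate, iron omission can nearly halt growth while hardly inducing PrrF or pvdS. Your growth and ICP-MS data therefore do not validate the labels, and the score could simply learn growth arrest.

Supply both arms with 10 mM nitrate, 5 µM Fe(II), the usual trace metals, and 1 mM calcium. Add 10 µM calprotectin or matching buffer, inoculate from a replete preculture at OD600 0.05, and harvest after about 8 anaerobic hours at 37°C. Sequence only once you see rising viable counts together with induced PrrF, feoB, and phuR. Not every laboratory finds the same behavior, so pilot 0, 10, and 20 µM with your strain and assay your old RNA too.

Then select and weight genes using the validated samples. Calprotectin also captures zinc, manganese, and nickel, so inspect znuA and mntH2 and exclude genes likely to be responding to those metals.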